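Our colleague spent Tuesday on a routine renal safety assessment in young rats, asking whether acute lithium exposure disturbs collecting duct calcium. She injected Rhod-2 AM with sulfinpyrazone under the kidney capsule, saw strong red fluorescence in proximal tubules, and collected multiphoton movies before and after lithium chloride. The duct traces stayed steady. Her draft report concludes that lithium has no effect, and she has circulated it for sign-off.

Review: The conclusion should wait, because nothing shows that the ducts held dye. In mice, this route labels proximal cells but hardly any collecting duct cells, and sulfinpyrazone fails to correct that. The evidence is slim and may not transfer to rats, so she should compare her ducts with ones far from the injection. The steadiness is itself a warning, since loaded cells exposed to normal flow can brighten about threefold on their own.

I recommend repeating the work using micropuncture. She should map late-filling distal tubules with a filterable intravenous tracer, enter several of them or the adjoining interstitium with a sharp pipette, and infuse gently. A pilot could use 100–200 µM dye and a 30-minute wait. Only healthy cells with clear, diffuse staining in ducts that still flow should count.

She must then avoid blaming lithium for natural oscillations. That requires a baseline as long as the exposure, vehicle-treated rats, and a per-animal comparison of changes in mean F/F₀ and peak frequency. A negative finding becomes credible if the same cells respond to a closing application of ATP.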